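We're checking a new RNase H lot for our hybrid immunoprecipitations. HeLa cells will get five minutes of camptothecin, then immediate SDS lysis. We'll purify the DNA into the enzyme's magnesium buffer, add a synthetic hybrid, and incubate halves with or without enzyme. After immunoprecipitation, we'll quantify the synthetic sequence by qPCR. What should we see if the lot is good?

Detergent inhibition is the obvious worry, but your purification removes the SDS.

You also have delicate structures passing through an extraction, which can make them seem absent, much as weak antibody fragments possibly fall off their targets during purification for microscopy. After camptothecin, immediate lysis converts trapped topoisomerase I into nicks that probably let cellular hybrids unwind, concealing increases.

That may well happen in your dishes. To mislead you, however, it must affect the hybrid being scored, and yours enters after extraction, equally in both halves.

Lyse immediately, as planned. Expect clear recovery of the synthetic sequence from the undigested half, and a signal near background from the half given RNase H.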